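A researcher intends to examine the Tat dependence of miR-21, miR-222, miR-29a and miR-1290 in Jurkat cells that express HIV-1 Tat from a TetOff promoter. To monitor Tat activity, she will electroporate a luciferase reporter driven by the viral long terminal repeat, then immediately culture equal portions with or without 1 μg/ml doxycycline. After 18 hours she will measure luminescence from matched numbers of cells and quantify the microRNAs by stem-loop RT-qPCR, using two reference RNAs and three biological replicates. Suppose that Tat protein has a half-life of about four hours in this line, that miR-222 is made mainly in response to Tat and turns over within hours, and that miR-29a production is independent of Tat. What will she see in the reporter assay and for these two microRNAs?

The telling detail is that doxycycline is added after electroporation, to portions of the same batch. Both portions have already received the same DNA, so the drug cannot lower the signal by impairing delivery. Could it instead depress expression generally? Doxycycline can inhibit mitochondrial translation, but 1 μg/ml for 18 hours is a routine exposure, and any effect on overall expression should be small beside the loss of Tat, which stimulates the long terminal repeat many times over. Matching cell numbers and using reference RNAs also absorb modest differences in growth and RNA yield.

Eighteen hours is four and a half Tat half-lives. That would leave about 4% of the protein if synthesis stopped immediately, and somewhat more in practice because its mRNA must decay first. Tat is still present during the early hours, so some luciferase will be made then, and the promoter also has basal activity.

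She should therefore see clearly lower luminescence with doxycycline, probably by severalfold, though still above background. Because miR-222 depends on Tat and turns over within hours, it will also fall substantially, lagging behind Tat. Each halving will appear as about one extra cycle in the normalised qPCR. miR-29a should stay essentially unchanged, with a treated-to-untreated ratio near one. Together, these results would reflect a specific shutdown of Tat, with miR-222 depending on its continued presence.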